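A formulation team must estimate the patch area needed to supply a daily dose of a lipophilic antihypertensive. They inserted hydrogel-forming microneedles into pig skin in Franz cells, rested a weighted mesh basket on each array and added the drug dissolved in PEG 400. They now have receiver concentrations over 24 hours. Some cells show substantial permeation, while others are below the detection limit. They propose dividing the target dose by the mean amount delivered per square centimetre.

**1. Can this mean support a patch size?**

It cannot yet, because it may mix drug transport with mechanical failure. The hydrogel barely swells in PEG 400 and must draw water from the skin. Under a loose basket, needles can withdraw before swelling and pass no drug. If half the cells failed this way, the calculated area would be about twice too large. The team should repeat the measurement with the arrays secured.

**2. How should they obtain usable data?**

The essential change is to clamp a rigid open grid over each array, which holds it down while leaving the backing exposed.

Fix skin about 350 µm thick under a 0.5 mm steel spacer ring, which surrounds the array and allows expansion. With dental wax beneath the skin, press the needles in for 30 seconds, using a flat syringe plunger if necessary. Cover ring and array with a steel grid 28 mm across and 0.5 mm thick, with about 60 mm² open centrally. Set the donor on top and clamp everything to the receiver. Only then add about 1 mL of formulation and seal.

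Take the first sample by 15 minutes, since the lag may be negligible. Maintain sink conditions with receiver co-solvent, choosing the level from measured solubility, with 5–30% as a guide. Include needle-free controls to measure passage through the surrounding skin.

**3. What must they verify before calculating the area?**

On dismantling, every array should be swollen and embedded, and methylene blue should stain the complete hole pattern. An imprint, unswollen needles and no delivery together mark a retention failure, to be reported separately. They should also check insertion depth before trying to shrink the patch with denser needles, which may penetrate less and deliver no more. Support for this assembly is limited to one hydrogel on neonatal pig skin in vitro, so they should pilot the spacer against their own backing thickness and swelling, and treat the area as provisional.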